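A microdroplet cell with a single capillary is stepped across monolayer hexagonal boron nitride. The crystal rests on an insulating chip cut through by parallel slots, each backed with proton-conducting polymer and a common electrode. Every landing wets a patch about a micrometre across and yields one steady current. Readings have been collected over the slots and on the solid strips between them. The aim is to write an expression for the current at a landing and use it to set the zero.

A steady proton current needs a complete path from droplet to electrode. Treating that path roughly as resistances in series gives

I = I₀ + V/(Rc + Rp),

where I₀ is the instrument background, V the driving voltage, Rc the resistance to crossing the crystal, and Rp that of the onward path.

Above a slot, Rp is small. On a strip where the crystal lies flat, it is effectively infinite, so I = I₀. Beneath a wrinkle, however, there is a cavity, probably filled with water. If this opens into any slot, Rp can be finite and I exceeds I₀ on an undamaged chip.

If a fraction f of strip landings touch such wrinkles and carry a mean excess J, the strip average is I₀ + fJ. It overstates the zero, while deleting those landings as leaks loses J.

So image the coated chip by atomic force microscopy and follow each ridge, including towards slots you did not probe. Estimate I₀ from landings whose whole footprint avoids ridges and slot edges. Report connected landings separately, and examine unconnected active ones for damage. The reach of these channels is not established, so no fixed distance from a slot can replace tracing.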